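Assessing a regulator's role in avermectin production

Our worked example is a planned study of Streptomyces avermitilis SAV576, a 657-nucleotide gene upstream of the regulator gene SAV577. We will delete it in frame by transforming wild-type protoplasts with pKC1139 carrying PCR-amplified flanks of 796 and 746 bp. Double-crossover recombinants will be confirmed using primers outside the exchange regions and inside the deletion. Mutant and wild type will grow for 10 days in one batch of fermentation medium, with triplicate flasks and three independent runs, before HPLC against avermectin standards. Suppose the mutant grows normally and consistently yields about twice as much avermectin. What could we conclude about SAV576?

A cell destined to become the mutant has an eventful history. It loses its wall, takes up DNA, regenerates, and endures antibiotic selection and raised temperature before the plasmid is lost. The wild type experiences none of this. The immediate stress fades over the many generations before fermentation, but heritable changes can persist, and Streptomyces chromosomes are prone to rearrangements that PCR at the deletion would miss. To explain the result, such a change would have to double production while leaving growth normal. That is possible in a single clone, but instability more often lowers production or disturbs development, so the intended deletion is the likelier cause.

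Inside the mutant, SAV577 must still be expressed. An in-frame deletion leaves no cassette or premature stop to interrupt transcription or translation, making ordinary polarity unlikely. A direct disturbance would require the removed sequence to contain an important SAV577 promoter or its ribosome-binding site, and nothing given suggests that. Any change in SAV577 caused by losing the SAV576 protein would be part of the real regulatory effect.

During fermentation, both strains consume the same medium, slow their growth and begin making avermectin. The mutant lacks SAV576 throughout, and the product accumulates largely in the mycelium, so the cells need not still be producing at harvest. Day 10 HPLC of a whole-culture extract records their accumulated output, and normal growth argues against extra biomass explaining a doubling.

The reasonable conclusion is that SAV576 acts negatively on avermectin production under these conditions and is dispensable for normal growth. The result does not show whether it acts directly on the biosynthetic genes, through another regulator or through precursor supply. Restoring wild-type yield with an intact copy of SAV576 would secure the attribution, and expression and DNA-binding measurements would then address the mechanism.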